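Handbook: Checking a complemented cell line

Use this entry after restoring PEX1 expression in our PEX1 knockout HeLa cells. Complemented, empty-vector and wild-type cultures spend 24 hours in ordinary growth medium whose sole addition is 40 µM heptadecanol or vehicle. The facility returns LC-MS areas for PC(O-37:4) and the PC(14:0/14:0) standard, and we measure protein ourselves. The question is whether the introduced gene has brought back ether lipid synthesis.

Labeled ether PC and ether PE both reveal synthesis defects, but added palmitate can drive them apart, so that only PE shows rescue.

1. Read the medium recipe. These cultures receive no extra fatty acid, so the usual PC readout is sufficient.
2. Calculate (marker area / standard area) × standard amount / mg protein to correct for recovery and sample size.
3. Subtract the matched vehicle value to remove background.
4. Compare the lines. Empty-vector cells should incorporate almost nothing, so a rise toward wild type indicates successful complementation.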